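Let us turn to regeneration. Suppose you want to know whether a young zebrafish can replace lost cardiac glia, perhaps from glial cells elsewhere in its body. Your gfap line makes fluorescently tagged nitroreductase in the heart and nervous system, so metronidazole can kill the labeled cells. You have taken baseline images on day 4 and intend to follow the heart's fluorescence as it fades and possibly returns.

A drug bath could destroy the very cells that might supply replacements. So change the route, and inject into the caudal vein. You may object that the dose becomes too dilute, but it passes through the heart before spreading. You may object that it penetrates the brain, but killing depends on how much arrives. Cardiac signal can fall with no detectable retinal decline. Titrate to the minimum that depletes the heart, comparing both organs against vehicle-injected fish. The evidence for sparing is slim, so image your candidate source cells before interpreting recovery.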